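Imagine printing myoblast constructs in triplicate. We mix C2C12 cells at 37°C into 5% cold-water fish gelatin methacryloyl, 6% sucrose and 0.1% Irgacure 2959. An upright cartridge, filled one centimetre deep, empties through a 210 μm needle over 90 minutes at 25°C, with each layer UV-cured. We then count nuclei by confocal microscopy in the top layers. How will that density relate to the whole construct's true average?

The top layers come from the last ink to leave the cartridge, so we need to know whether the cells stay suspended for 90 minutes. Mammalian gelatin methacryloyl can thicken or gel near 25°C and hold them in place, but the cold-water fish form remains a thin liquid, with a viscosity of perhaps 3 to 10 mPa·s.

Sucrose and polymer bring the ink to roughly 1.04 g/mL, still below the cells at about 1.06 g/mL. For cells 15 μm across, Stokes' law gives a rough settling distance of 1 to 4 mm over the print. That is a substantial share of a column only 10 mm deep. Cells will gather towards the outlet while a depleted zone grows at the top, and such slow extrusion will not remix them. Earlier layers therefore receive extra cells, and something like the last tenth to two-fifths of the ink carries few. Curing each layer locks in this gradient, and all three replicates will share it, so their agreement would not reveal the bias.

We could limit settling by thickening the ink with gellan gum or resuspending it regularly, and we should count through the full height in cross-sections. As the experiment stands, the top layers will underestimate the construct's true average density, possibly severalfold.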